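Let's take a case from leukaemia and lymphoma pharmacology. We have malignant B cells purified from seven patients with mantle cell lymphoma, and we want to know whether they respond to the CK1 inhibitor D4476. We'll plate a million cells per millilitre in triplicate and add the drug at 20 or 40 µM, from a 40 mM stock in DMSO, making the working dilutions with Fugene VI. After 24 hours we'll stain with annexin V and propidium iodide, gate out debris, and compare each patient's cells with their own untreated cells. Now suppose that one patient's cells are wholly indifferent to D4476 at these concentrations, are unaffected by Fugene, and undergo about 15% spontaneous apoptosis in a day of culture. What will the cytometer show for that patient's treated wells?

Let's imagine we ended up calling this patient a responder, even though the untreated wells looked fine, and work backwards. The treated wells received three things that the untreated wells did not: D4476, Fugene and DMSO. We've been told that the first two do nothing to these cells, so we are left with the solvent, or with something that the cytometer mistakes for a dying cell.

We'll take the solvent first, since an untreated control can't reveal its effect. Going from 40 mM to 40 µM is a thousandfold dilution, which gives us 0.1% DMSO, and the lower dose gives 0.05%. Primary lymphoma cells are fragile, but appreciable killing within a day generally takes something around 1% or more. We are roughly ten to twenty times below that, so these cells would have to be extraordinarily sensitive. A matched vehicle well would document the point, but we wouldn't expect it to differ.

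Could we be counting the drug itself? D4476 is poorly soluble in water, which is why we disperse it with Fugene, and some particles may remain. To move our result from 15% to 25%, they would have to make up about one in eight gated events, scattering like lymphocytes and also appearing positive for annexin V or propidium iodide. Small complexes should fall out with the debris, and we have little reason to expect bright fluorescence from this compound in the usual channels. That route to a false response is also unlikely.

So we expect the treated wells to look like the untreated ones. At both 20 and 40 µM, about 15% of cells will be annexin V positive, some also taking up propidium iodide, and about 85% will be negative for both. Viability relative to the patient's own control will be about 100%, with no dose trend, and we will correctly score a non-responder.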